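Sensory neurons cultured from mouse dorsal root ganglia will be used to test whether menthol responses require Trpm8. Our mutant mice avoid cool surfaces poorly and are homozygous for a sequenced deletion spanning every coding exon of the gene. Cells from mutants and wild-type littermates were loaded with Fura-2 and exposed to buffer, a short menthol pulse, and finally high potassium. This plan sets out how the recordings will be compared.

The usual approach compares one mutant with wild type and treats any remaining response as independent of the gene, which can fail if the mutant retains some function. That risk arises with promoter or enhancer alleles, which may alter behavior while leaving expression in the recorded cells. A true null must then be imaged as well. Our deletion removes every coding exon, so no cell can make TRPM8. The usual comparison is sound, and a second mutant line is unnecessary.

We will proceed as follows.

1. We will match each culture to its animal's genotype record and then code the files so that scoring is blind.
2. We will outline the cells, subtract background at each excitation wavelength, and calculate the 340/380 nm ratio. Dye loading will receive its routine check, although Fura-2 depends on no promoter that the deletion could weaken.
3. We will retain cells that respond to high potassium, which identifies viable, excitable neurons.
4. We will define R0 as the mean ratio over the 30 seconds before menthol and Rf as the mean in a response window chosen from wild-type traces. Each cell's score will be (Rf − R0)/R0.
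5. We will set one response threshold from the buffer applications and use it for both genotypes.
6. We will calculate the fraction of responding neurons and their response size for each mouse, then compare genotypes with the mouse as the unit of replication. Only a minority of these neurons normally respond to menthol, so an average over all cells would dilute the signal.

A loss of responders will support a requirement for Trpm8 at this menthol concentration. Any reliable response in mutant cells will be reported as TRPM8-independent, because leftover expression cannot explain it. Identifying the pathway behind such a response would be a separate project.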